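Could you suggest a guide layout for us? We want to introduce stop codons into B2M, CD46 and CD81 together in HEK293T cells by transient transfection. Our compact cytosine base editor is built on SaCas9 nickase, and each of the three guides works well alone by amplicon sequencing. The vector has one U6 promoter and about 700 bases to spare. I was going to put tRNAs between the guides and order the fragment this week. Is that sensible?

Yes, keep the tRNAs. They can be needless bulk when the editor is built on engineered, nuclease-dead Cas12j-8, which can edit several sites in HEK293T cells from a plain array of repeats and spacers. Your editor is built on SaCas9. Each of its guides is a spacer joined to a full sgRNA scaffold, and Cas9 does not cut joined sgRNAs apart. With tRNAs between them, the cell's RNase P and RNase Z will release each one.

1. After U6, place three units, each consisting of a tRNA, a validated spacer and the SaCas9 scaffold. End with the terminator. At roughly 170–180 bases per unit, this fits your vector.
2. Check the insert for runs of four or more thymines, which can end transcription early, and sequence the finished clone.
3. Transfect the cassette, each single guide and a mixture of the three guide plasmids in replicate, holding editor and total guide DNA constant.
4. Compare editing at each intended base. Proceed if the cassette matches the mixture, and try moving any lagging guide to the first position.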